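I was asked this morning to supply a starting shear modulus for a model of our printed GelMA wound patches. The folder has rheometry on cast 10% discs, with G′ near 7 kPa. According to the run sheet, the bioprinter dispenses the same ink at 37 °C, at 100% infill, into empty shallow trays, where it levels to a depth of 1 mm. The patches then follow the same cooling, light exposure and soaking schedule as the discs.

My inclination is to enter 7 kPa, but I should first ask whether the printing changes the material. It can do so drastically when GelMA is deposited within a gelatin microparticle support. Those prints can end up over an order of magnitude softer than castings, probably because they take in particles that later melt and leave voids.

These trays are empty when the ink arrives, so there are no particles to take in. The warm liquid also merges into one continuous layer before it sets. In effect, the printer is doing the job of a pipette, and each patch is a casting with the same history as the discs. Dividing by a bath correction would make my model much too soft.

I will use 7 kPa, label it as the initial bulk storage modulus from matched castings, and note the test temperature and frequency. I will also run the model across the range of the disc replicates. A punch from a spare patch will serve as routine confirmation that curing reached the whole tray.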